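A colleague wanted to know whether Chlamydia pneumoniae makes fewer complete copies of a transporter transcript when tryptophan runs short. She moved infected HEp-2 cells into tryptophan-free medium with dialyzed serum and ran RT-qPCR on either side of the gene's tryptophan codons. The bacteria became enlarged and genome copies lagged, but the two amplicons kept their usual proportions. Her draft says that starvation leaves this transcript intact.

The draft can claim only that no polarity, meaning loss of downstream RNA, was detected under medium-only limitation. In C. trachomatis L2, withdrawal can cause persistence without the ytgCR polarity that harsher treatments produce. Her enlarged bacteria and low genome counts therefore cannot validate this negative. The evidence comes from one gene in another species, so she needs to check it in hers.

She should compare replete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with indolmycin, which blocks tryptophanyl-tRNA charging. A pilot can start at 120 µM, with titrated interferon-gamma as confirmation.

Above all, she needs a transcript that demonstrably becomes polar. The ytgD:ytgA ratio serves in L2, but needs validating in C. pneumoniae, ideally beside an L2 culture. For each target, she should calculate 2^(Ct5′ − Ct3′) with primers of 95–105% efficiency and compare it with the replete value, including a tryptophan-free gene for specificity. A flat transporter ratio becomes informative once it persists under indolmycin while the positive control falls.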